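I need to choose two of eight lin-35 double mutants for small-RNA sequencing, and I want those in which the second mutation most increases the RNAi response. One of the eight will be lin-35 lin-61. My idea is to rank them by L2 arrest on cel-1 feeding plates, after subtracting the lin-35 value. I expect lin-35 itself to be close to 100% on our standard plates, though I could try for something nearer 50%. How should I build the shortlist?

A ranking from your standard plates would mostly order noise, because enhancers have no room to exceed lin-35. Holding out for 50% could then cost you a useful assay: lin-35 can show about 5% arrest under conditions that arrest roughly half of lin-35 lin-61.

Generate the ranking with those conditions intact. Seed plates with two volumes of cel-1 culture per volume of vector, matched by OD600. Raise all strains on OP50 at 20°C. Feed first-day gravid adults the mixture for 24 hours, allow a 4-hour lay on new plates of it, and take the adults off. Score the progeny, still at 20°C, when their own genotype reaches adulthood on vector.

Include every single mutant, repeat on separate days, and use lin-35 lin-61 as your positive control. If the assay needs tuning, compare lin-35 on 100%, 67% and 25% culture plus vector under one schedule before choosing fine or wide steps.

Keep the doubles that clearly exceed both of their singles, and sequence the two with the largest consistent increase over lin-35.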